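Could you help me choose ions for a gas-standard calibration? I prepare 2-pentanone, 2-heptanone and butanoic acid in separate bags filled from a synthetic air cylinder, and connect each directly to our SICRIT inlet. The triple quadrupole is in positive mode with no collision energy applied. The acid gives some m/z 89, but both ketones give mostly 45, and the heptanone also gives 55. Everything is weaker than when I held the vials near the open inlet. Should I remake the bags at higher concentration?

Humidify the inlet gas before you remake anything. Route roughly three quarters of the total flow through pure water, add the bag gas downstream, and allow at least eight minutes for equilibration. Keep that humidity fixed and account for the dilution. You should then be able to calibrate on 87, 115 and 89, watching the hydrates 18 units higher.

Room air was supplying water for you. Without it, the source can go on protonating through a much harsher donor at m/z 29, most likely N₂H⁺. The energy released is the difference between the proton affinities of the analyte and the donor's base. Small ketones lie at 810–840 kJ/mol, water at 691 and nitrogen at 494, so the release rises from 120–150 to about 320–350 kJ/mol. The ketones split almost completely, while short acids keep more MH⁺, just as you describe. Stronger standards would mainly give you more fragments, and NO⁺ adducts are unlikely to take over.

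You can verify this as follows.

1. Record clean-gas spectra down to about m/z 10. Humid gas should show 37 and 55, and dry gas should show 29, 30 and 32. Be careful with 55, which is both a water cluster and the heptanone fragment C₄H₇⁺.
2. In humid gas, isolate each MH⁺ and fragment it in argon, beginning at around 20 V.
3. Go back to dry gas with the source unchanged, and rerun the bags once the reagent signals level off. Look for the same principal fragments and only a faint McLafferty ion at 58. That combination favours fragmentation after protonation.
4. Put CO₂ in the collision cell and transmit 29 at zero energy. Its proton affinity of 541 lies between those of N₂ and CO (594), so a product at 45 supports N₂H⁺, even if some HCO⁺ is there too.

Save the dry spectra as separate references, since they can help with isomers. The mechanism is an inference from one instrument and few compounds, so recheck it if you use partial humidity or different interface voltages.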